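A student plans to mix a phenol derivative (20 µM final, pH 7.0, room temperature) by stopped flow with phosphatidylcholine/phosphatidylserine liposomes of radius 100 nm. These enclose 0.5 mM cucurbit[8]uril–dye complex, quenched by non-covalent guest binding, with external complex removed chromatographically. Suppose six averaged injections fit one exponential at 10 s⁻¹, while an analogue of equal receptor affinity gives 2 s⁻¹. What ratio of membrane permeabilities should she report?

A guest must cross the bilayer and then bind the receptor, so quenching reports permeation provided binding is much faster. Could the sensor be the slow step? Cucurbit[8]uril–dye complexes typically bind small aromatics at roughly 10⁷ M⁻¹ s⁻¹ or faster. With 0.5 mM receptor, that gives capture rates of thousands per second, far above 10 s⁻¹, so membrane crossing sets both fitted rates.

Permeability is proportional to the rate constant multiplied by the volume-to-area ratio, r/3. The liposomes are the same, and equal affinity makes any correction for receptor binding the same at matched concentrations, so these factors cancel. She should report 10/2 = 5, with the phenol derivative five times as permeable as its analogue.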